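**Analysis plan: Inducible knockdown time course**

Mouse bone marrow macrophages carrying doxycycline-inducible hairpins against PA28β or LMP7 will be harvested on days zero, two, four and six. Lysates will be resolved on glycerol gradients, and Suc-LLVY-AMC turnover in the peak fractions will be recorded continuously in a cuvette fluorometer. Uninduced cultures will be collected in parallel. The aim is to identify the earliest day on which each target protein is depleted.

Onset will be dated from PA28β and LMP7 blots at every harvest, normalized to loading and to uninduced cells. Rates could miss it entirely, since gradient activity can persist without PA28, and unexplained conflicts remain over whether LMP7 removal slows, spares or accelerates cleavage.

Experience differs across laboratories, so replicate wild-type and knockout preparations for each target will first be measured on our fluorometer. Rate thresholds will be adopted only if those controls separate beyond their scatter. Blots will remain decisive, because acute knockdown may differ from permanent loss.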